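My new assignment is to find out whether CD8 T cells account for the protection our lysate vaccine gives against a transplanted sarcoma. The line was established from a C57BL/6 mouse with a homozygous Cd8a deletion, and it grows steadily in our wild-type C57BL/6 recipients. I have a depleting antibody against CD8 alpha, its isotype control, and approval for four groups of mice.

I should run the ordinary depletion, crossing vaccine or control with anti-CD8 or isotype. That design misleads when the tumor itself carries the antibody's target, since direct suppression can hide a loss of immunity. Being a sarcoma would not settle the matter, but this line came from a mouse without a functional Cd8a gene. It cannot make the target, so I have no reason to arrange cell transfers or engineer another line.

My starting schedule will be 100 µg every other day for two weeks, beginning two days before challenge, followed by weekly doses. I will measure the remaining CD8 cells and adjust the dose accordingly.

For each antibody condition, I will subtract the vaccinated group's mean log tumor burden from the control group's. That gives protection, and the isotype value minus the depleted value gives the CD8 contribution. Depleted controls need to grow tumors well above the detection limit for this comparison to work. If protection falls with depletion, I will conclude that CD8 cells contribute to it.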